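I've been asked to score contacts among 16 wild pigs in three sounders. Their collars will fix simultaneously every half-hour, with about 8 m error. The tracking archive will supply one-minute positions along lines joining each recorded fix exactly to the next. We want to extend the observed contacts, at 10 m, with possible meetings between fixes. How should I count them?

These are companions whose paths are filled in individually, with a threshold near the GPS error. That combination can lower contact rates within groups, probably because smoothing moves each track off its fixes and so separates animals recorded together.

But for an observed contact to vanish, a position at the time of the fix has to change. These tracks go through every fix, and the fixes are simultaneous. Two pigs recorded 6 m apart at noon will still be 6 m apart at noon. The intervening minutes can only add contacts, so there are no losses to audit.

I'll count in the ordinary way, finding pairwise distances each minute, fix times included, and marking every half-hour with an approach within 10 m. Then I'll report marked half-hours per day.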